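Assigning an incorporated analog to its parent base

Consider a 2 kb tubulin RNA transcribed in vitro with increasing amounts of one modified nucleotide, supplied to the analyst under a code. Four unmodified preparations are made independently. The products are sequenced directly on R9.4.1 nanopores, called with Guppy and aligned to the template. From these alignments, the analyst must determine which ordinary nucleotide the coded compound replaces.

The customary analysis groups mismatches by reference base and blames the group that climbs fastest, but this can falsely implicate uridine. Roughly a tenth of calls are substitutions even without modification, with U the worst affected, and a cytidine analog can add its errors mostly there. Removing a grouped baseline leaves that misplaced increase intact.

Identity is better read from the most strongly altered positions. For each position, define

change = sample error rate − mean control error rate,

where each rate is mismatches / (matches + mismatches). Let scatter among the controls determine minimum depth and the noise floor. Order the positions by change, and tabulate the bases in the first and last twentieth. The probable parent is enriched among the greatest increases relative to both the opposite tail and the RNA as a whole. A credible enrichment withstands other cutoffs and is absent between controls.

The result cannot distinguish different cytidine analogs and is unreliable for 2′-O-methylation. Its generality is uncertain, so test known standards on each new template.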